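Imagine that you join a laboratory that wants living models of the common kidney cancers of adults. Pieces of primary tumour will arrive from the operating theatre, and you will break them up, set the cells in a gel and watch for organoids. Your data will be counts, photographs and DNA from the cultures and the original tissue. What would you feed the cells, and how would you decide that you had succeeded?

Most of you would reach for the richest medium available. But remember that a piece of tumour contains normal kidney cells too, and you are feeding them as well.

Three ingredients deserve your attention. The first is EGF. Nearly every line from these cancers needs it, so put it in, starting at 50 ng/mL. The others are R-spondin1 and A83-01. Take away either, and normal kidney organoids grow less. Take away both, and clear cell, papillary and chromophobe tumours still form organoids, perhaps because they have outgrown their need for certain niche signals. By including that pair, you pay extra to help cells you don't want. So leave them out from the day you plate.

We don't yet know that this stops normal cells taking over a mixed culture, which is why you judge success by DNA. Begin with tumour-rich tissue, identify a genetic change in it, and measure that change again two or three passages later. If the signal is disappearing, your first move is to try a cleaner piece of tumour. If it is holding steady, expand the line.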